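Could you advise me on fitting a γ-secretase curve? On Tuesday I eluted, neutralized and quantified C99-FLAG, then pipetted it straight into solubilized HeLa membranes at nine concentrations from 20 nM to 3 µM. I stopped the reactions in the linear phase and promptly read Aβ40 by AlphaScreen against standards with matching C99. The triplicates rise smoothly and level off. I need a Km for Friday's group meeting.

Go ahead with an ordinary fit. These curves become suspect when C99 has been frozen, especially for over a week, because aggregates apparently bridge the beads and distort the low-substrate points even while the plateau stays strong. Your C99 went directly from purification into the reactions, so that storage problem does not apply.

Convert the dilution-corrected Aβ40 concentrations to rates and fit v = Vmax[S]/(Km + [S]) by nonlinear regression, using all nine concentrations. Inspect the residuals as usual, then present the apparent Km for Aβ40 with its confidence interval.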